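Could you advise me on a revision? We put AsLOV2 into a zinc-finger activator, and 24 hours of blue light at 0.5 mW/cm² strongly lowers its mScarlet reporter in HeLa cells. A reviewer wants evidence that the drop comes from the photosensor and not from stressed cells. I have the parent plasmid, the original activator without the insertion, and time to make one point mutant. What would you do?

Most people would mutate Cys450 and expect a flat response. After a day of light, however, C450V can still give something like a twentyfold drop, which your reviewer could mistake for cell damage. Losing the flavin adduct does not always silence the sensor. C450A targets that same step, and the lit mimic I532E/A536E can keep switching too.

Spend your mutation on Q513L, in full-length phototropin numbering. It interferes with the glutamine that passes the signal to the Jα helix.

Give mutant, parent and original activator your full 24 hours at 0.5 mW/cm², with matched dark plates. Measure plain HeLa cells for background and report (dark − background)/(light − background) alongside absolute fluorescence. You want Q513L near one and about as bright as the dark parent, since a broken activator would also be flat.

Experience with these mutants is inconsistent across groups, so treat this run as a test of Q513L in your fusion. Should it respond while the original activator stays steady, incomplete locking is likelier than phototoxicity.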